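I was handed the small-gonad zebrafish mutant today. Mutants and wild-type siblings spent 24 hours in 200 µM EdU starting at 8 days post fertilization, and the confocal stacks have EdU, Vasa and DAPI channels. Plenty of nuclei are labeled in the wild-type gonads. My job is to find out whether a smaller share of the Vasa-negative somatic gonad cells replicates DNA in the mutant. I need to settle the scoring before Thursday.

Is EdU good enough here? I know that between about 8 and 13 days, immersion can leave germ cells blank while they multiply, even with well-labeled neighbors. That finding varies among labs, and anyone relying on germ cell labeling should check it against germ cell counts over time. For a germline question, I would turn to amplified phospho-histone H3 staining.

But I have been asked about the soma. Those cells label well by immersion, and the stacks I already have suit the question. I will go ahead with ordinary EdU scoring.

I will code the files to hide genotype, outline each gonad, and use Vasa to exclude germ cells. Then I will count every somatic nucleus once, using one EdU threshold throughout. Each gonad gets a value of 100 × EdU-positive somatic cells / all somatic cells. I will compare genotypes with larvae as the replicates and report the share of somatic cells that made DNA during the exposure. No new staining is needed.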